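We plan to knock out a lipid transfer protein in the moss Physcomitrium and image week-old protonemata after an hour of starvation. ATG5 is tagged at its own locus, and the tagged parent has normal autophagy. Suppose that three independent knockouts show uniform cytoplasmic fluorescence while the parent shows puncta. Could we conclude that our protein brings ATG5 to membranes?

**Best answer:** The usual objection is that the tag might cripple ATG5, but normal autophagy in the parent answers that.

The harder issue is that your evidence for association would depend on organization too. An assay needing both goes dark when either is lost, and so misses molecules that are present but poorly organized. In cryo-electron microscopy, a microtubule can be well coated with floppy motor proteins and still diffract as though it carried few, since that signal comes from orderly repeats.

Your equivalent of order is having many ATG5 molecules at one site. If the knockout stops membranes growing, ATG5 might bind normally and never form a visible dot. You would then credit your protein with too early a job.

Images alone would show only that the knockout prevents detectable puncta. In Arabidopsis, ATG5 can look cytosolic while accumulating in the membrane fraction, probably on tiny arrested structures. Whether that happens in your moss needs testing.

Starve parent and knockouts as for imaging, keep fed controls, and homogenize without detergent. After clearing, spin at 137,000 × g for 20 minutes and blot lysate, supernatant and pellet for early ATG proteins and fraction markers. Examine ATG8 lipidation separately on a 13% gel with 6 M urea, including a 30-minute sample. Your model predicts less pellet ATG5 with an unchanged total. If it stays, exclude aggregates by flotation, and use the lipidation result to narrow down the later defect.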